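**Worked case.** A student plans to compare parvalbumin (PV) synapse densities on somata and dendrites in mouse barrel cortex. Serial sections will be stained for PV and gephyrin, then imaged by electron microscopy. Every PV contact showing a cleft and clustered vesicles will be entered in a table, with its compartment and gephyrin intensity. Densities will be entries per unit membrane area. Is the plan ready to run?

A customary marker appears here alongside a comparison between groups. If admission depends on a signal that some true cases lack, the group richest in those cases is undercounted. Intensity filters in mass spectrometry do this when they keep a compound's strong ion and delete its weaker relatives. Requiring gephyrin would similarly drop a fifth to a third of somatic PV synapses, against about a tenth of dendritic ones.

For that bias to arise, however, gephyrin must decide what is counted. This student admits synapses by ultrastructure, so one with no gephyrin signal still gets its row in the table.

The plan can run as written, without the receptor stain that a fluorescence-only count would need. Count all the entries, divide by each compartment's membrane area, and report gephyrin intensity as a property of those synapses.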